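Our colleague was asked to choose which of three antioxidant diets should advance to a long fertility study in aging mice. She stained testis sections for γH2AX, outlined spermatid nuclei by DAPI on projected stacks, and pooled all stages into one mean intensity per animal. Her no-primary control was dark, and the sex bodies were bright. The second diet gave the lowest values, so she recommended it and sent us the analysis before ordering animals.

These intensities arise from all the fluorescence projected into a nuclear outline. That includes damage signaling, normal γH2AX from remodeling at steps 9–12, and possibly antibody bound to the adjacent acrosome. A diet could therefore rank first through differences in stage mix or acrosome shape. Acrosomal binding remains unverified, with conflicting observations in round spermatids, but her controls would look identical either way.

Before ordering, she should restain with peanut agglutinin, rule out bleed-through, and inspect individual confocal planes at each stage of normal testis. Wherever γH2AX follows the acrosome, she should remove the lectin mask, enlarged by the measured optical blur, from the DAPI region. Stages free of overlap keep their complete outlines.

She can then rank the diets again within matched steps, using foci for round cells and background-subtracted mean intensity for elongating cells. If she masks, she should compare per-animal results with no mask and a broader one, reporting lost volume and unscorable cells. The second diet should advance only if its advantage persists and both an independent antibody and a comet assay agree.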